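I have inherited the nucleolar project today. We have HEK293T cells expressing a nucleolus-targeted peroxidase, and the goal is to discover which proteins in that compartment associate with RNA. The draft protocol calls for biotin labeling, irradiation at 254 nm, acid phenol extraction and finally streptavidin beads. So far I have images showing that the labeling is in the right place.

Two successive enrichments will leave me little protein, and UV captures little to begin with. I will use mild formaldehyde, which recovers much more. After biotin labeling, since fixing first blurs spatial specificity, I will apply 0.1% in PBS for 10 minutes at room temperature and quench with 125 mM glycine for 5 minutes. Purity evidence rests on few markers, so I will check that hnRNP C recovery requires RNase and that histone H3 and actin stay out. Indirect partners may come along, so UV will serve to confirm direct binding afterward.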